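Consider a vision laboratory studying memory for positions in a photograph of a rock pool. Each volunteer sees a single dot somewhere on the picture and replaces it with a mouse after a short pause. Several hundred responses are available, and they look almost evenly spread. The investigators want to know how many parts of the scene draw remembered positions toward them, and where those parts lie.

Make each response the next person's stimulus. This procedure, called serial reproduction, compounds shared biases that are barely visible after one attempt. Fitting a few prototypes to the existing responses would decide the count in advance and could merge distinct regions. Relocating those prototypes to corners would preserve the same assumption.

Launch about 500 chains from uniformly random positions. Allow one second of viewing and one second of delay, and shift the picture randomly before the response. Continue through about 20 different people per chain, adding more if the distribution has not stabilized.

Estimate the final density using Gaussian kernels about 0.04 of image size wide. Expect graded, sometimes elongated regions near edges and vertices within the scene. Retain peaks that withstand both halving the data and changing the kernel. Before calling them attractors, verify that nearby errors align more often than chance, since low noise alone also produces clusters.

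A count belongs to its conditions. Brief exposures simplify the map and broad kernels merge peaks, so always state viewing time and smoothing.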